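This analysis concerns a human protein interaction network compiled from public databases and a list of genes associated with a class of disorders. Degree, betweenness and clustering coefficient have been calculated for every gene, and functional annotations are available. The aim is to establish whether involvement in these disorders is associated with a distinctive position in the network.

Compare the disease genes with non-disease sets that have the same functional composition. Disease genes gather in particular processes, and processes have their own topology: complexes are dense, while metabolism is sparse. Uniform controls therefore usually overstate the disease-specific difference. Neither matching on degree nor using a systematic screen equalises function.

1. Collect Gene Ontology biological process annotations with their ancestors. Discard electronic annotations and, to prevent circularity, those inferred from physical interactions.
2. Retain terms covering at least n genes whose children each cover fewer than n. Begin with n = 500 and adjust to obtain several dozen terms.
3. Analyse only annotated network genes. Remove genes for these and related disorders from the control pool.
4. Draw a control set S as large as the disease set D. Calculate Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes with term t.
5. Propose exchanging a random member of S for a random pool gene outside it, accepting only if the distance drops. Stop at zero or 100,000 proposals, and confirm a plateau. Sampling term by term cannot replace this step, because every gene brings its other annotations along.
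6. Build 1,000 sets from independent starts, plus unmatched sets from the same pool.
7. Verify that matched sets have much smaller distances, reproduce the disease genes' mean number of terms, and are not nearly identical. Repeat with finer terms.
8. Plot disease quantiles against both controls over the interquartile range. At each quartile, take p as the fraction of control sets at least as extreme.

Report both comparisons. A difference lost on matching is consistent with functional composition. One that remains exceeds what the annotated functions explain, but does not establish cause. Matching can also leave an effect unchanged or reverse it. Unannotated genes and gene-specific study bias remain unaddressed.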